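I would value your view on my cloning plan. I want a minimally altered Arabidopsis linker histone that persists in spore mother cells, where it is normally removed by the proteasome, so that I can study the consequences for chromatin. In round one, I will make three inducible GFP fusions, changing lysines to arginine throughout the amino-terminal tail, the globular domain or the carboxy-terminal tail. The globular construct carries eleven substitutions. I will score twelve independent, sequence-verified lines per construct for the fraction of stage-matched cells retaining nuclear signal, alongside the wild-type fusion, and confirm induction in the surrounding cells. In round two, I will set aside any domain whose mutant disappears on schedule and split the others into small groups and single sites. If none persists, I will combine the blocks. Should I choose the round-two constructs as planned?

A mutant that persists would be informative, and twelve verified lines with stage matching should keep insertion effects or timing errors from misleading you. Induction in surrounding cells also guards against mistaking a silent transgene for degradation. Your selection rule, though, rests on the opposite outcome, because it assumes that a mutant which disappears was removed by the normal route.

Lysines in different domains might substitute for one another as ubiquitin acceptors, but combining the blocks already addresses that. For the tails, the assumption is otherwise reasonable. They are largely disordered and arginine preserves their charge, so there is little structure to break.

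The globular domain is different. Eleven substitutions change about one residue in seven of a small fold that is stable by only a few kilocalories per mole. Arginine is bulkier and bonds differently, and a cost of just 0.3 kilocalories at each site would consume much of that margin. Several of these lysines also contact nucleosomal DNA. A poorly folded or poorly bound histone could be cleared by quality control, using the dozens of lysines left in its tails. Would the surrounding cells reveal that? Only if the defect were severe. GFP folds independently, the tails can keep it nuclear, and continuing synthesis can maintain a signal despite rapid turnover.

Suppose, then, that one globular lysine controls normal removal. Changing it alone might give exactly the persistent histone you want, while changing it with ten others gives a damaged protein that vanishes anyway as the spore mother cell remodels its chromatin. You would discard the right domain, and the combined blocks would inherit the same defect, so your fallback would fail too.

I cannot say this is the likeliest outcome, but it is plausible and would cost you generations of plants. Apply your rule to the tails, but carry the globular domain into round two even if its mutant disappears on schedule. Test its lysines in about four groups of two or three, then split any group that persists into single sites.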